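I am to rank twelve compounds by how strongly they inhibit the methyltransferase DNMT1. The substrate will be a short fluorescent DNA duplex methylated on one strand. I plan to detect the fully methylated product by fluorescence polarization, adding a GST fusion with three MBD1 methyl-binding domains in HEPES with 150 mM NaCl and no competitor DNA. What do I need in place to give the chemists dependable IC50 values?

The natural first move is to run the dose responses in that buffer. But every IC50 depends on the fusion telling product from substrate. In competitor-free polarization assays on short DNA, it shows little or no methylation preference at 150 mM NaCl and discriminates well at 300–400 mM. My uninhibited wells could look just like my fully inhibited ones.

Labs don't all find the same thing, so my first plate gets no compounds. I'll titrate the fusion from low nanomolar to several micromolar against substrate and fully methylated standard, each at 10 nM, in 150, 300 and 400 mM NaCl. I'll take the condition with the widest gap and confirm that mixtures containing 0–100% product give a straight line.

If 400 mM wins, I can run DNMT1 without NaCl, add an equal volume of 3 µM fusion in 800 mM NaCl, and read after 10–15 minutes. That salt also releases DNMT1 from the probe, so bound enzyme won't distort the signal. If the standards separate well at 150 mM, I'll keep it. The compounds go on plate two.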